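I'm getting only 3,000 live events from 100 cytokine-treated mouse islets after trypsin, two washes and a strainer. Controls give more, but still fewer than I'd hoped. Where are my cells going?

Most are probably lost during dispersion and washing, since 100 islets hold roughly 100,000 cells or more and your controls are low too. Cytokines add fragility.

- Loose pellets get aspirated or stick to plastic. Use low-bind tubes and 2% FBS, spin once at 300 g for 5 minutes in a swinging bucket, and leave 50 µL behind.
- Overdigestion lyses cells, whose DNA traps others. Try Accutase or TrypLE for 5 to 10 minutes at 37°C, pipette gently, and quench with serum-containing medium plus DNase I.
- Strainers retain clumps and liquid, so pre-wet and rinse yours.
- Tight gates or a high threshold can hide cells.

Count a control sample with trypan blue after dispersion, washing and straining to locate the loss. If those counts hold up, check your gates and acquire the whole tube.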